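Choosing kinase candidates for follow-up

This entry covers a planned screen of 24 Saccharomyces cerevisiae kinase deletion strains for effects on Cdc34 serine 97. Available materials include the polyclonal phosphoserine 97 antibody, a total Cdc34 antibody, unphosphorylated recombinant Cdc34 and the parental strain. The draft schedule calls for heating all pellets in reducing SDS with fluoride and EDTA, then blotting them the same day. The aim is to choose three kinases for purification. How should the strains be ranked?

Each band in such a screen reflects both phosphorylation in the cell and what extraction leaves detectable. For this site and antibody, five minutes at 95°C in reducing 2% SDS leaves no signal despite fluoride and EDTA, while glass-bead lysis gives a band without enrichment. The heating step is a natural suspect, with incomplete release of phosphorylated Cdc34 and phosphatase activity during extraction as competing explanations. Under the draft schedule, even the parent would look like a hit.

1. Pellet cultures at 4°C and freeze them at once in liquid nitrogen, to limit changes after harvest. Include the parent in every batch.

2. Wash each pellet in water. Resuspend in 300 µl of 50 mM Tris-HCl pH 7.5, 150 mM NaCl, 5 mM EDTA, 1% Triton X-100 and 50 mM NaF, plus protease inhibitors. Keep tubes cold, since native lysates can retain phosphatase activity.

3. Break the cells with 0.5 mm acid-washed glass beads until protein reaches about 5 µg/µl, usually after three one-minute rounds. Substituting this lysis for hot SDS is the essential change.

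4. Mix about 50 µg with Laemmli buffer and load it unheated, as a safeguard.

5. Validate the parental band before processing the deletions. Excess unphosphorylated recombinant Cdc34 should give no phospho-signal. Where suitable viable strains are available, also check that the band disappears without the site and shifts on truncation. A cross-reacting band would rank the wrong kinases.

6. Probe equal loads with both antibodies, using unsaturated exposures. Divide phospho-signal by total Cdc34, then by the same ratio for the parent, so that reduced abundance is not scored as reduced phosphorylation.

7. Repeat low scorers from fresh cultures to exclude handling losses.

Reject any batch whose parent lacks the band, and take forward up to three kinases whose deletions reproducibly lower the ratio most in bead lysates.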